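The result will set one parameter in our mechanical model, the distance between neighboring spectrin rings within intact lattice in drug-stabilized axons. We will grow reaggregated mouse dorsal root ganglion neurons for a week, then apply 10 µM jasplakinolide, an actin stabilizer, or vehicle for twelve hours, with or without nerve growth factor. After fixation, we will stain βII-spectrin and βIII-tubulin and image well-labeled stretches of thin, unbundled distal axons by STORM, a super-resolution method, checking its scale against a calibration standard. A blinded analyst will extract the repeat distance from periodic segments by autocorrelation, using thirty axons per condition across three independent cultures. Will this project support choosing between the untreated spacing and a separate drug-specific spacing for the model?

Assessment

Neighboring actin rings are held about 190 nm apart by spectrin tetramers, and βII-spectrin staining repeats with the same period. Jasplakinolide acts on actin, so I would expect it to affect how much lattice survives more than the length of each repeat. Would an unchanged spacing make the project uninformative? No, because that would be a direct reason to keep the untreated value in the model.

Could the drug interfere with the label? Jasplakinolide competes with phalloidin for actin filaments, which would be troublesome if phalloidin were the stain. Here the measurement comes from spectrin, so that competition does not touch it.

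Does choosing well-labeled, periodic segments bias the answer? It would if the aim were to estimate how much of the axon retains its lattice, particularly after nerve growth factor withdrawal, when axons can degenerate. But the parameter is the spacing within intact lattice, so those segments are the right population. Patchy labeling mainly lowers the autocorrelation peak without moving it, and thin, unbundled axons avoid superimposed lattices. Vehicle groups with and without growth factor also let the drug's effect be separated from that of withdrawal.

Is the measurement precise enough? STORM resolves a few tens of nanometers, comfortably below the period, and averaging over several repeats locates the peak more finely still. If axons vary by around 10 nm, thirty give a standard error near 2 nm before culture variation is included. Three cultures limit sensitivity to tiny shifts, but a difference of a few nanometers would change this parameter by only a percent or two. Calibration protects the absolute scale, any fixation shrinkage should be largely shared between conditions, and blinding guards against analyst preference.

I am confident that this design can support the choice between the untreated spacing and a drug-specific one, with a shared value near 190 nm the likelier outcome. It measures the quantity the model needs under the relevant treatment, so go ahead as planned.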